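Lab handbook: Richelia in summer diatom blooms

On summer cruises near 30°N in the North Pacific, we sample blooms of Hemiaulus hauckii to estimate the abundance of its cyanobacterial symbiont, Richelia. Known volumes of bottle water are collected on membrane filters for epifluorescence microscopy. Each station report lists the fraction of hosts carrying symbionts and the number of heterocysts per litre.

1. Count H. hauckii per litre on filters. Assess its symbionts separately, because they can fluoresce red like chloroplasts and be invisible there, even when nearly every host carries them.
2. Place live, gently netted cells in seawater on glass, count them, and crush them slightly under the coverslip. Intact cells can conceal symbionts.
3. With optics passing red emission, score trichomes bearing terminal heterocysts, whether red or orange, since shape identifies them.
4. Multiply mean heterocysts per scored host, including empty hosts, by hosts per litre. Net material supplies only ratios.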